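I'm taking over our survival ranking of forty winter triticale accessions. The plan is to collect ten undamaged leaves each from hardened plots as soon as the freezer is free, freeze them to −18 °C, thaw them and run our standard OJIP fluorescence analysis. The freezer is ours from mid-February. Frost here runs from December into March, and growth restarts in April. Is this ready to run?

Equipment availability is choosing the material's history, which makes me pause. Living samples retain the effects of recent conditions, however consistent the test. Newly hardened cereal leaves predict survival weakly, perhaps because their photosynthetic membranes need natural freezes before they represent the plant.

For that to spoil my ranking, though, I'd have to be sampling before prolonged frost. By mid-February these plots will have had about two months of it, with spring growth still weeks away. The convenient date falls in the very period when undamaged leaves are most informative.

I'll keep the booking and follow the usual procedure, drawing leaves across replicates and ranking on reaction-centre density, trapping and electron transport per cross-section, with higher values meaning hardier.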